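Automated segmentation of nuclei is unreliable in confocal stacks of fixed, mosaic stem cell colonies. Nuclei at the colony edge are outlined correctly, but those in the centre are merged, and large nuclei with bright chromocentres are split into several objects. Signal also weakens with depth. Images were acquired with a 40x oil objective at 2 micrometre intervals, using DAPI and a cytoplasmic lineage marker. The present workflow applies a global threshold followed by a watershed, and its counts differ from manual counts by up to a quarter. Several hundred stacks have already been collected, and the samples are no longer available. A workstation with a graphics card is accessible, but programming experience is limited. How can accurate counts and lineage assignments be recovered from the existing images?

I would switch to Cellpose, which has a graphical interface, uses your graphics card and handles crowded, textured nuclei much better than a watershed.

With 2 micrometre steps, segment each slice and stitch in 3D, starting with a stitch threshold of 0.3. Normalise intensity per slice. Correct 10 to 20 slices, including colony centres, deep planes and bright chromocentres, and retrain on those. If chromocentres still cause splitting, blur by one or two pixels.

Assign lineage from a thin ring around each nucleus, excluding neighbouring nuclei and correcting for depth. Flag ambiguous cells for review.

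Before batch processing, check five to ten unseen stacks against manual counts, aiming for about 5% error in each lineage. If deep centres remain unreadable, count a consistent depth range or mark sampled regions manually in Fiji.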